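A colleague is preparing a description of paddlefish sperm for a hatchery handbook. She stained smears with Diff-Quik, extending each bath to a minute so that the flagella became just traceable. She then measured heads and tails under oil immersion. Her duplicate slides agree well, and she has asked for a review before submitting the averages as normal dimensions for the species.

Duplicates can agree while sharing the same distortion. That schedule markedly swells Russian sturgeon sperm heads, fixation notwithstanding, and shortening it sacrifices the tail. Whether paddlefish respond similarly needs checking, so compare your heads with unstained cells or electron microscopy values before submitting.

If yours are larger, try Spermac on new smears. Allow 5 minutes in its fixative, 15 minutes drying at 37 °C, and 1 minute apiece in A, B and C, washing each off with tap water. Air-dry, repeat the head comparison, and confirm that whole tails show at 1000×.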